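How can a convincing fit give a wrong answer? Researchers often time the rearrangement of protein droplets from the frequency at which elastic and viscous responses cross. This assumes a single relaxation process. If a faster one contributes enough viscosity, the reported time is far too short.

Brain imagers mapping blood flow often assume that cerebrospinal fluid gives no signal. It does give some, which the fit credits to nearby grey matter, inflating its flow. In both cases, something decided beforehand corrupts what is estimated afterwards.

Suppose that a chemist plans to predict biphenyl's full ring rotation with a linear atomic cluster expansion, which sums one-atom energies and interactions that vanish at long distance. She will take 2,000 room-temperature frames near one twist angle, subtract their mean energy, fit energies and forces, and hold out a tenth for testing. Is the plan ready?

Her subtraction is also a decision made beforehand, which the fitted terms must accommodate. Like the silent fluid or the single process, it asserts something false: that separated atoms are as stable as biphenyl. The interactions, like grey matter, bear the consequences. They need form no deep binding well, which probably explains why such models can plunge where a rotation barrier belongs.

The other cases call for an extra fitted term, but here the right value is calculable. She should first fix the one-atom terms to isolated carbon and hydrogen energies, computed in their ground spin states with the training settings. She should allow no centring or free intercept, accept slightly higher test errors, and check the rotation against direct calculations.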